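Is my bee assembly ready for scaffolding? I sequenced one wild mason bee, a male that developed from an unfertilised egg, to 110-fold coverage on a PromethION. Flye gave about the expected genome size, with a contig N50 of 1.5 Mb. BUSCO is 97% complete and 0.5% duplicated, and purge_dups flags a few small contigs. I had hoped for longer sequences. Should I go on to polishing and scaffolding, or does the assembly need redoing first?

Go ahead with polishing and scaffolding.

Rebuilding is worthwhile when a highly heterozygous diploid stays fragmented and duplicated after one purge. There, two differing alleles create branches that interrupt contigs. You would discard reads belonging to the flagged allelic contigs, reassemble until none were flagged, and keep whichever round best balanced contiguity and duplication.

Your male came from an unfertilised egg, so he is haploid. He has no second haplotype whose reads you could remove, and your assembly size and low duplication agree with that. The breaks more likely reflect repeats or local dips in coverage. The small flagged contigs are probably repeats, paralogues or assembly artefacts, and throwing away their reads could cost you real sequence.

Look at the depth and gene content of those contigs before deleting any. Then screen for contaminants, polish with a model suited to your basecaller, and scaffold with your long reads or with Hi-C if you have it. Finish by rerunning BUSCO and checking that the data support the new joins.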